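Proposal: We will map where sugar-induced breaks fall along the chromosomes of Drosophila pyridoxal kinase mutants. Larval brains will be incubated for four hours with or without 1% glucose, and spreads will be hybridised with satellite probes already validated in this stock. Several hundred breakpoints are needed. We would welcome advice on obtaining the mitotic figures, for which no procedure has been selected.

Review: Probe specificity would normally be my first query, but the validation covers it. My concern is that the condition which generates your events also acts on the cells you must prepare. Such a condition can make the most informative samples the least responsive to a stock method.

The stock method would be colchicine, and after glucose about 40% of these mutant mitotic cells keep their spindles in it. You could lose spreads just where the breakpoints are. The tempting fix, pyridoxal phosphate, gives better arrest while suppressing the breaks you hope to map.

Please specify 1.7 mM tyrosine in every dish for all four hours, with 10 µM colchicine added for the last 90 minutes. Expect about half as much resistance and no detectable change in overall breakage. That evidence is limited and concerns frequency alone, so map a subset without tyrosine to check that the positions agree, and verify arrest by staining for tubulin.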